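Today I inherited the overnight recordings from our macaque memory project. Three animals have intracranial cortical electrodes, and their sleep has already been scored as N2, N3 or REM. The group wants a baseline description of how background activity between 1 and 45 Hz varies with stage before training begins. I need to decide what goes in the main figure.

Cortical currents take time to decay, so their summed spectrum has a plateau followed by a fall. An earlier bend makes any fitted line steeper. I'll therefore fit log10 P = b − log10(k + f^χ), with peaks, and plot knee frequency, k^(1/χ), as the main result.

Going by humans, I expect a low N3 knee and nearly equal χ in all three stages, however broadband or 30–45 Hz slopes rank them. That pattern is tentative and may differ in macaques, so I'll inspect both parameters in each animal.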